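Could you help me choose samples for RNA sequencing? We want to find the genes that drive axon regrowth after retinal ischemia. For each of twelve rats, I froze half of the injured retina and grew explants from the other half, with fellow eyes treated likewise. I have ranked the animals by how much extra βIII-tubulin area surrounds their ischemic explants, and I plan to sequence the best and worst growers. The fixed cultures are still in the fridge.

Rebuild the ranking before you sequence. Ischemia brings more Müller cells and astrocytes out of explants, and some make βIII-tubulin. Your best growers may have no extra axons, leaving you with genes that track glial migration.

1. Stain the stored cultures for GFAP to reveal glia.
2. With sample identities hidden, count thin, tubulin-positive, GFAP-negative fibers crossing a line 200 µm outside each explant. Keep axons that merely run along glia, using confocal sections to distinguish them.
3. Average per retina, subtract the fellow eye's value, and choose samples from that ranking.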